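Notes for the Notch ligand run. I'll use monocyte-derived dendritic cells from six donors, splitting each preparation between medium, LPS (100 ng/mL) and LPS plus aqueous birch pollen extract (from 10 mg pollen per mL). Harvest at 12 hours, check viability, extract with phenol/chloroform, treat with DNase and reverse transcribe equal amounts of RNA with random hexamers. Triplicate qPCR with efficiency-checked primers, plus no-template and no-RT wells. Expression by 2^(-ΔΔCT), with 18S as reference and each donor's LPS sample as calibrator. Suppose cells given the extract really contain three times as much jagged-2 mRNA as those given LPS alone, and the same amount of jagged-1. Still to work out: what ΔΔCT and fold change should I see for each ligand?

The calculation depends on whether 18S stays constant between LPS and LPS plus extract. A threefold fall in 18S, about 1.6 cycles, would be needed to mimic the jagged-2 change. However, equal amounts of total RNA are reverse transcribed, and most of that is stable ribosomal RNA, so the 18S fraction has little room to move in viable cells over 12 hours. Random hexamers copy it appropriately. A shifted reference would also move jagged-1 by the same factor.

The abundance of 18S can make its CT too early for reliable baseline subtraction, but ordinary dilution into the validated range deals with that. Neither concern changes the expectation.

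With near-doubling per cycle, three times as much template crosses the threshold log2(3), or 1.58, cycles earlier. Jagged-2 should therefore give a ΔΔCT of about −1.58 and a fold change of about 3, while jagged-1 should give a ΔΔCT of about 0 and a fold change of about 1. Each donor's LPS calibrator is 0 and 1 by definition. Individual donors will scatter around these values, and the medium values cannot be predicted from the information given.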